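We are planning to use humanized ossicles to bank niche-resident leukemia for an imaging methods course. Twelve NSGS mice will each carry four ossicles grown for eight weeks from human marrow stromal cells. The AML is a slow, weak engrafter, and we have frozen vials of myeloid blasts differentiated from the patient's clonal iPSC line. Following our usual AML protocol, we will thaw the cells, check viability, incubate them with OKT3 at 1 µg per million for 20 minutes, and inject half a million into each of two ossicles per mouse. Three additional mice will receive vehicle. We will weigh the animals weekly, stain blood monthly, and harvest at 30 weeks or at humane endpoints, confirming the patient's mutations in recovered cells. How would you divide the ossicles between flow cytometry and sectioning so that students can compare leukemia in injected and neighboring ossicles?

Each mouse gives you two injected and two uninjected ossicles, so both readouts can include a comparison within the same animal. Halving every ossicle would offer more pairs, but these small, bony structures can engraft patchily, and cutting them risks damaging the architecture while leaving too few cells for flow.

The greater uncertainty is whether the neighbors will contain enough leukemia. A weak engrafter must establish itself, enter the circulation and compete for space in another ossicle, so sparse or empty neighbors are plausible even at 30 weeks. That argues for keeping your long endpoint and concentrated dose. Negative blood stains would not establish failure, since disease can remain local. The iPSC-derived cells could also behave more aggressively than the original sample, but weekly weights, blood staining and humane endpoints allow for that. Direct injection, human stroma and the NSGS cytokines already give them favorable conditions, and empty neighbors would still offer a useful teaching contrast.

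One step has no apparent job here. OKT3 is used with primary AML because accompanying patient T cells can expand and cause graft-versus-host disease. Myeloid blasts differentiated from a clonal iPSC line should contain no such T cells, and marrow stromal cultures are an unlikely source. The antibody is probably harmless, but it consumes reagent and keeps freshly thawed cells waiting another 20 minutes without a foreseeable benefit.

Omit the OKT3 incubation and inject promptly after checking viability. From each mouse, take one injected and one neighboring ossicle for flow and mutation confirmation, and fix the other pair whole for sectioning, assigning positions at random before harvest. Divide the vehicle ossicles the same way to establish gates and staining background. If all twelve mice reach harvest, students will have twelve matched pairs for each method.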